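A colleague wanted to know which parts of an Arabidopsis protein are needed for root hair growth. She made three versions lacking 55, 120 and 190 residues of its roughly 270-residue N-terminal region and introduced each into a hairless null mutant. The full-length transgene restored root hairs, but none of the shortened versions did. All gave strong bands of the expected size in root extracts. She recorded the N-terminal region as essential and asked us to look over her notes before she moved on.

Her plants show that these three proteins fail, but they leave open whether the region is needed. Even the shortest protein retains about 80 residues of it. A piece of a folded region can misfold, send the protein to the wrong place or inhibit what remains. All three constructs could have that same defect, and a strong band would not reveal it. Cutting further, until the piece is gone, can bring function back.

The experiment that matters most is therefore to express the rest of the protein alone. I suggest this order of work.

1. Locate the end of the region using a predicted structure and an alignment of plant homologs.
2. Remove all of it. Since the boundary is an estimate, try deletions through residues 260, 270 and 285, keeping the promoter and tag unchanged.
3. Express the N-terminal region by itself too, so that both parts are tested separately.
4. Measure root hair length in every line, including any with mislocalized protein. Calculate percent rescue as 100 × (line − null)/(full length − null). Recovery may be weak enough to miss by eye.
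5. Plot rescue against deletion endpoint, look for a rise near the boundary, and confirm any rise in independent transformants.
6. Express the inactive versions in wild-type plants. Impaired hair growth would suggest interference with the normal protein, although normal growth would not rule out a remnant disabling its own molecule.

If a complete deletion rescues, she should report the region as dispensable for root hair growth under these conditions and state the level of rescue. If all complete deletions accumulate but fail, a requirement becomes more credible, particularly if they still bind a known partner. Short alanine substitutions at conserved sites in the intact protein would then be the next test. How often longer deletions recover is not known, so she needs the new lines to find out.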